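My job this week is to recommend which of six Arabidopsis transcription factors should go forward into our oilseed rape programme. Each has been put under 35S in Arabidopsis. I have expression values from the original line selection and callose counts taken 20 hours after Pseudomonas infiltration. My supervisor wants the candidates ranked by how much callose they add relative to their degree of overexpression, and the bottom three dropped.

A quick ranking could discard our best gene, because I would be dividing an infected-leaf effect by a healthy-leaf expression value. By 20 hours, 35S output might have dropped, climbed or stayed put. Wild type might also have caught up in transcript by inducing its native copy. Reports conflict and nobody knows why, so I cannot borrow a correction factor. I need to check each construct.

First I need tissue from infiltrated leaves at 20 hours, even if that means repeating the experiment and halving leaves between callose and expression. I will include wild type, two independent lines per gene, an untreated baseline and 20-hour mocks. I will quantify combined native and transgenic RNA, then protein, against non-35S references that I have confirmed are stable under infection.

Infected transgenic divided by infected wild type gives the overexpression relevant to the ranking. Infected transgenic divided by mock transgenic gives retention, showing how far infection shifted each line.

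Any candidate with neither extra callose nor verified extra protein gets marked as untested and stays under consideration.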